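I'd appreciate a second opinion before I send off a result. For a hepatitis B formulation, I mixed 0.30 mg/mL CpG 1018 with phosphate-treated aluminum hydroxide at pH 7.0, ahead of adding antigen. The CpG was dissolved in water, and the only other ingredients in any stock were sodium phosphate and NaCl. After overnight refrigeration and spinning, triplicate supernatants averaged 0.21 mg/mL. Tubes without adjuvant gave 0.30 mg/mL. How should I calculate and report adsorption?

Use ordinary supernatant depletion: bound fraction = 1 − 0.21/0.30 = 0.30, or 30%.

I would question a partial result like this if LDAO were present, including carryover from antigen. At 0.05%, that detergent can apparently precipitate free CpG without visible signs, even in pH 7 saline. The loss mimics binding to negative adjuvants and also lowers the aluminum-free control. Your stocks contain no detergent, and your control returned the full input, so that explanation does not apply.

Report 30% adsorbed with the spread of your triplicates. For loading, divide the 0.09 mg/mL bound by the adjuvant concentration, stating whether that is expressed as aluminum or total solid. Include the pH, salt, incubation time and phosphate treatment. Phosphate reduces the positive charge on aluminum hydroxide, so incomplete uptake is reasonable.

Should a later antigen stock bring in LDAO, compare aluminum-free recovery with and without it then, since experience with the effect is mixed across labs. The present result can go out as it is.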